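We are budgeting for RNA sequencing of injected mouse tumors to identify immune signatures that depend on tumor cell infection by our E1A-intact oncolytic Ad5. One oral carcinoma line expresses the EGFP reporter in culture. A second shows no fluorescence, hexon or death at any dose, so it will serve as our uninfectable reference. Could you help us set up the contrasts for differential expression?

Ad5 infection in mouse cells can stop after E1A expression, invisible to your assays, yet still raise MHC I and CD80 and accompany tumor control. Your reference could therefore cancel out the signature you want. Before sequencing, blot both lines for E1A at 24 and 48 hours, using doses up to 1,000 PFU per cell and mock, immediately washed and permissive human controls. If new E1A appears, keep that line as an infected model. Contrast live virus with vehicle and UV-inactivated virus within each line, since existing evidence is too limited to predict either response.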